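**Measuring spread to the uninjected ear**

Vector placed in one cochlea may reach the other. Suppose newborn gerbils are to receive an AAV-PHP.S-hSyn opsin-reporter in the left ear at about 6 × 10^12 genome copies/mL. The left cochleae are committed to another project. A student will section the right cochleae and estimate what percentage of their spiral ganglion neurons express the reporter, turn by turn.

The side being examined determines how much scoring is needed. On the injected side, at least one such vector labels most inner hair cells under these conditions, even though hSyn is a neuronal promoter. Injection in adulthood also labels these cells. Expression in an injected ear should therefore be called neuron-specific only after total and labelled inner hair cells have been counted.

This student has the opposite ears. With that vector, age and dose, inner hair cells on the uninjected side remain unlabelled, and the percentage requested concerns neurons in any case. Conventional ganglion scoring is appropriate.

First, fix each cochlea in 3.7% formaldehyde for 1 hour and decalcify it in 0.12 M EDTA for 7 days. Process a cochlea from an untreated gerbil alongside the others. It supplies the true negative, since the right ears may have been exposed to virus.

Second, cut 220 µm vibratome sections at right angles to the modiolus and retain one containing ganglion from each turn. A laboratory that normally uses thin sections has no established reason to switch.

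Third, incubate for 72 hours at 4°C with antibodies against the GFP-family reporter at 1:500 and parvalbumin at 1:200. Follow with secondary antibodies for 48 hours, and clear the tissue.

Fourth, acquire 30 µm stacks at constant settings. Identify neuronal cell bodies by parvalbumin before viewing the reporter, and apply one rule throughout, such as intensity greater than the non-neural background mean plus two standard deviations.

Finally, divide positive neurons by total neurons and multiply by 100. The student should report these percentages for each turn as the extent of neuronal labelling in the uninjected ear.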